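A clumping strain of Bacillus can coat a seedling root in a film thicker than the root itself. Much of this shears away during rinsing, so colony counts from washed roots underrate an excellent coloniser relative to strains that grow as scattered cells.

A chemist who clears juice extract before testing for phenolics also gets a low answer, probably because some of the compounds are bound to the discarded solids. The shortfall differs among samples, so no fixed correction repairs it.

Both procedures treat bulky material as waste without asking what it carries.

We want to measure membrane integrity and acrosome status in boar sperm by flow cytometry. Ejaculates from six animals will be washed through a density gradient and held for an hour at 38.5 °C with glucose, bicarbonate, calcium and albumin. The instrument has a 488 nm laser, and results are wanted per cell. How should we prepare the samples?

Measuring cells one at a time invites us to strain or gate out aggregates. Wherever one class of cell aggregates more readily, that removes it from the answer. Sperm clumps would go the way of the biofilm and the juice solids. In stallions, capacitating media like this one make motile sperm agglutinate, leaving the singles rich in dead cells, so live staining understates integrity by about 20–30 points and exaggerates total acrosome reaction. In boars, this is a suspicion to test, and its size is unknown.

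Choose a preparation that returns clumped live sperm to the count. Gentle handling, useful for roots, will not do, because the clumps must come apart, and separating them harms unfixed membranes. Apply a fixable viability dye for 30 minutes and fix in 2% paraformaldehyde. Wash, disperse for ten minutes in 1% Triton X-100, wash, and label acrosomes with FITC-PSA in Accumax. Validate on split samples against live staining, microscopy and total motility. If boars share the problem, live-stained integrity should fall well below motility, and fixation with dispersal should largely close the gap.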